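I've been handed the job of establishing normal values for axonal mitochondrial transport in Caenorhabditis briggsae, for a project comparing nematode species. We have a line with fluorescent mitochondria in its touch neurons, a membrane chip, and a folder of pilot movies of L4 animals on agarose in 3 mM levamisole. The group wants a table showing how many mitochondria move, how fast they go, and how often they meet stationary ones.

I could just score the folder, but the table might then describe the paralytic. In C. elegans touch neurons, this dose roughly doubles the moving fraction while lowering anterograde speed by about a quarter. It may also inflate turnover estimates by making encounters more frequent. The evidence is narrow and the mechanism unknown, so I need to calibrate for this species.

First, I'll prepare three groups of L4 animals: chip alone, levamisole on agarose, and chip plus levamisole. Both chip groups get the same pressure, and both drug groups get the same dose and exposure time.

Second, I'll fix the axonal region and movie length, record at three frames per second, and define movement as at least 0.6 μm over five frames. In every group, stationary mitochondria must jitter less than that, and the small, faint movers must be equally visible.

Third, I'll keep the measures apart. Each animal's moving fraction is its movers divided by its total. Flux per hour per 100 μm is 100 × movers / (hours recorded × micrometers observed). I'll split flux and speed by direction and tally encounters separately.

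Fourth, I'll compare per-animal fractions by analysis of variance with corrected pairwise tests. About 15 animals per group is a sensible start for a twofold change, but flux is noisier, so I'll size that comparison from pilot variance. The combined group matters most. If it resembles the drug-only group, levamisole explains the gap. If it resembles the chip-only group, I should suspect the mounting.

Finally, I'll build the table from drug-free recordings, noting that restrained worms may differ from crawling ones. Treated movies will never be pooled with them. Any later work that needs levamisole must match dose and exposure, and I'll confirm identical immobilization before calling anything a species difference.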